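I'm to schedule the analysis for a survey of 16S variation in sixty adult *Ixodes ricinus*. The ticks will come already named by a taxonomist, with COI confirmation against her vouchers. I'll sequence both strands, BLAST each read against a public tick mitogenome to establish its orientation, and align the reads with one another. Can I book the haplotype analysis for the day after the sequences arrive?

A single public record in the pipeline makes me pause. When specimens take their identity from a reference, they take its mistakes too. JN248424.2 would turn *I. acuminatus* into *I. ricinus* on a perfect 16S match, complete mitogenome though it is. If I were naming ticks that way, I'd need time to see where the region clusters and whether the other candidates are represented.

But that error needs a name to travel from record to specimen, and here none does. The identities arrive with the ticks. BLAST only tells me which way round a read lies, which a related species would show equally well, and every base in the alignment is my own.

I'll book the next day, and go straight from the usual trace editing to counting haplotypes.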